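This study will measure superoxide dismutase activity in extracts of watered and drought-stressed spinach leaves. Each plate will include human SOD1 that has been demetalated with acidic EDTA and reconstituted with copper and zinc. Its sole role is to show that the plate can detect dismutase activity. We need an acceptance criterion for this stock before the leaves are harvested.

Accept the stock on its measured dismutase activity. Reconstituting human SOD1 this way removes most of its free cysteine labeling, so activity would be insufficient evidence if we were attributing thiol reactivity or resistance to aggregation to its metals. Here the enzyme only has to consume superoxide, and the assay tests exactly that. We will run a dilution series against matched buffer blanks and confirm that the response depends on dose. A passing stock will be aliquoted and used as the positive control on every plate.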